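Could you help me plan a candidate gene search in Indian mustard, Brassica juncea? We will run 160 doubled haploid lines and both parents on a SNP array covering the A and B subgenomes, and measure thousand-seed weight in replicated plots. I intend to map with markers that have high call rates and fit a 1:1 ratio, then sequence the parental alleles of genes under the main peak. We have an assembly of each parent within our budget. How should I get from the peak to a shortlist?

A hasty shortlist could credit seed weight to different alleles of a gene that one parent does not have. In homozygous oilseed rape on the 60K array, a SNP can segregate cleanly and locate a QTL where a duplicated A05 segment has replaced its C05 partner. The probe probably reads the A copy, though it might read linked sequence outside the deletion. Whether mustard behaves this way is unsettled, but it also has two related subgenomes, so check.

1. Start with the calls your filter would remove. Near the peak, look for adjacent markers that fail together in one parent and roughly half the lines. Classify every line as having or lacking the block, even if a few SNPs within it call well, and compare seed weight between the classes. Failures scattered through poor DNA samples need only filtering or regenotyping.

2. If you find a block, Sanger sequence an internal amplicon from both parents, away from the clean probes, with primers that bind A and B. The intact parent must give double peaks at several bases that distinguish the subgenomes. Otherwise, redesign the primers. A single subgenome in the other parent supports loss, but does not explain the clean calls. Double peaks there leave the decision to depth, since a duplicate can carry some bases typical of its partner.

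3. Map about tenfold long reads from the affected parent to the intact parent's assembly, without secondary alignments. Divide regional depth by the chromosome average. Replacement gives about zero for the lost segment and two for its homoeologue, against one elsewhere.

4. Locate where reads change subgenome using subgenome-specific 15-mers, then amplify and sequence both junctions. Test any junction assay on known heterozygotes, which it may confuse with homozygotes.

If neighbouring markers call normally and both homoeologues have normal depth in both parents, compare alleles. If a segment has been replaced, genotype its presence and shortlist both the lost and the doubled genes.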